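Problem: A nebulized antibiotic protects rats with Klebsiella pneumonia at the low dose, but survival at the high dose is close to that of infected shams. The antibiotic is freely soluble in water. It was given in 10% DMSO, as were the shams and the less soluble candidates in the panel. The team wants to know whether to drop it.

Dropping it now could discard an effective drug. DMSO may erase high-dose benefit through an interaction that a solvent-only sham cannot reveal. The evidence is limited and concerns silver compounds in mice, so check your own system.

Repeat both doses in water, alongside bridging arms of the same antibiotic in DMSO. Give each vehicle a concurrent infected sham, and subtract its survival from that of its treated arms. Estimate the difference between these benefits at each dose, with a confidence interval. High-dose protection that returns in water implicates the formulation.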